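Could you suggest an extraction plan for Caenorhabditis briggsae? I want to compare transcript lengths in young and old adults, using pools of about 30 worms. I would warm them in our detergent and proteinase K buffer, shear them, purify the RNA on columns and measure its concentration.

Heated digestion is the familiar route, but in C. elegans it degrades RNA while leaving yield about the same, so concentration hides the damage. That isn't established for C. briggsae, so split one culture into pools. Extract half your way. Chill the others in RNAlater on dry ice, bead-mill them undigested in RLT buffer, and column-purify. Measure the RNA Quality Number for both sets. If both score poorly, look first for RNase contamination or handling delays. If yours reaches 8, keep it. If only the chilled, milled pools reach 8, switch.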